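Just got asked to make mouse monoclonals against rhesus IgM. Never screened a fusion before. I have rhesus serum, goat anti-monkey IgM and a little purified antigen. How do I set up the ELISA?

I'd use a capture ELISA, letting the goat antibody pull IgM out of serum and saving your purified antigen for immunization and confirmation. Check that the goat antibody is mu chain specific.

Coat high-binding plates overnight at 4°C with 50 µL per well at 2 µg/mL in PBS. Block for an hour with 200 µL of 1% BSA. Add 50 µL each of rhesus serum at 1:1,000, neat hybridoma supernatant, and HRP anti-mouse IgG at about 1:5,000, in turn. Incubate each for an hour at room temperature, washing four times after each with PBS containing 0.05% Tween 20. Develop with TMB for about 10 minutes, stop with acid and read at 450 nm. Choose an Fc gamma-specific conjugate raised in goat and adsorbed against human Ig, which reduces rhesus binding. Your capture antibody may also bind mouse IgM, in which case an H+L or total Ig conjugate would make irrelevant IgM secretors look like hits.

Rehearse before the fusion, titrating serum and conjugate with your mouse test bleeds. Check that irrelevant mouse IgM and IgG read at background, with and without rhesus serum. Screen around days 10 to 14, with immune serum at 1:1,000, preimmune serum and medium on every plate. Pick wells above three times the medium background.

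Retest hits without rhesus serum to remove goat antibody binders, against rhesus IgG to remove light chain binders, and on purified IgM coated at 1 µg/mL. Protein G will give you that IgG from your serum. Freeze and subclone confirmed wells promptly, before nonproducers overgrow them.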